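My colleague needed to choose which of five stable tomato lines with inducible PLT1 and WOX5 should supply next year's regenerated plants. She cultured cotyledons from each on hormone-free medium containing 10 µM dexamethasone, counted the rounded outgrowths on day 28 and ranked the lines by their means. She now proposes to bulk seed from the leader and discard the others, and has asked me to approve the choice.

Keep all five lines for now, because this ranking does not measure plant production. Tomato induced through the whole medium makes masses of structures that stop at the globular stage. Her leader may merely make the most dead ends.

She should rank them again using local induction, which yields fewer embryos but allows them to mature. Beads are cast by dripping 10 µl of sterile 1.6% alginate into excess 1% calcium chloride. They need over an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES at pH 5.8, followed by a second soak with 10 µM dexamethasone added. Two hours is a reasonable guess for that soak. Each young cotyledon then receives a bead on its upper side while resting on medium free of hormones and inducer. Embryos appear around week four and, once cotyledonary, are grown on without dexamethasone.

Support for beads is only qualitative, so each line needs solvent-bead and dexamethasone-medium controls. She should allow about eleven weeks for shoots, then choose by cotyledonary embryos and rooted plants per explant.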